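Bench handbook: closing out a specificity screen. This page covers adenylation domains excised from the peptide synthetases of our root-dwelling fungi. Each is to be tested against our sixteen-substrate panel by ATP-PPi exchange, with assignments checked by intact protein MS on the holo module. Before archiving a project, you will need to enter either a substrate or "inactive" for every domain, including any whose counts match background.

Rescreen silent domains by hydroxylamine trapping, because functional domains can give no exchange.

1. Incubate 10 µM enzyme with 150 mM hydroxylamine, 5 mM substrate, 10 mM ATP and 15 mM MgCl2 (pH 8.0, 16 h, 30 °C). This captures adenylate without needing reversal.
2. Add acidic ferric chloride to colour the hydroxamate, centrifuge, and read at 540 nm against blanks.
3. Run MS with both two equivalents and excess substrate. Excess makes a fungal glycine-activating module attach several residues, masking single loading, while limitation understates chain building.
4. Enter the confirmed substrate. Revisit construct and panel only when trapping stays blank beside a working control.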